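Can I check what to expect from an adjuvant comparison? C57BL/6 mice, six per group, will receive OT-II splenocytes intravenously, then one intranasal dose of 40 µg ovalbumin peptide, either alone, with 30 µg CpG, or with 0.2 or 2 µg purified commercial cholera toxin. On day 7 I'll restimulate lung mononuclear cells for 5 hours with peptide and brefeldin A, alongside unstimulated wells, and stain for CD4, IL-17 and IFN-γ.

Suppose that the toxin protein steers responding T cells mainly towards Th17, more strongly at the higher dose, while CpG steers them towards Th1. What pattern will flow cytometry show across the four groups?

Let's put the amounts side by side. Forty micrograms of peptide is roughly 20 nmol, ample for priming OT-II cells, and 30 µg of CpG is an effective mucosal dose. The toxin doses are only about 2 and 24 pmol, but it acts catalytically and both lie in the usual adjuvant range. The response could begin to plateau, so tenfold more toxin need not give tenfold more Th17 cells.

Could contaminating endotoxin blur the comparison? Purified toxin at these doses should carry roughly nanogram amounts at most, probably much less, which is unlikely to override the toxin's own effect.

We should also ask whether the responders are visible when we look. Day 7 allows expansion and migration into the lung. The peptide needs no processing, the mononuclear preparation contains presenting cells, and five hours with brefeldin A is enough to accumulate both cytokines. Without a donor marker, host CD4 cells dilute our percentages, but subtracting the unstimulated wells still gives the peptide-specific response.

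We therefore expect the pattern to follow your premise. Peptide alone should give few cells making either cytokine. CpG should give mainly IFN-γ-positive CD4 cells with little IL-17. The 0.2 µg toxin group should show a clear IL-17-positive population, and the 2 µg group a larger one, with fewer IFN-γ producers than IL-17 producers and perhaps some double-positive cells. Unstimulated wells should stay near background, so the IL-17 to IFN-γ ratio will clearly separate toxin from CpG.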